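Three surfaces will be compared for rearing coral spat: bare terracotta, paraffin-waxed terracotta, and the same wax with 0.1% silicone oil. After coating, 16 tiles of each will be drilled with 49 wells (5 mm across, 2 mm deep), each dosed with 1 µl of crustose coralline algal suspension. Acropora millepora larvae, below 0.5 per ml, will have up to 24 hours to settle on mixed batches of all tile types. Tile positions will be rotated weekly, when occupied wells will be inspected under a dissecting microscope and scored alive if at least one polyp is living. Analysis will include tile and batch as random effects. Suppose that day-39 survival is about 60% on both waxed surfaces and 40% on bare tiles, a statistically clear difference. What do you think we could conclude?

The measured outcome is the proportion of occupied wells that retain living coral, so starting numbers could matter. A well holding several spat has more chances to stay alive, and wax might steer extra larvae into wells. If single spat survived at 40%, two with independent fates would give 64% well survival. Explaining the whole result this way would therefore take roughly twice as many spat per occupied well on wax, and more if neighbours tend to die together, as is likely within 5 mm.

Such an imbalance seems unlikely. Drilling after coating exposes terracotta in every well, each receives the same settlement cue, and all tile types share a dilute larval pool. Some clustering will occur, but it would have to differ strongly between treatments. A difference merely in how many wells are occupied would not inflate survival among those wells.

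Drilling also means that the spat sit on the same material in every treatment, so wax would act mainly through the surrounding surface. Reduced algal encroachment is a plausible explanation, although survival scores alone do not demonstrate it. Rotation and the random effects reasonably address position and shared tile conditions.

The fair conclusion is that waxing improves day-39 survival of occupied wells by about 20 percentage points, or 1.5-fold, under these rearing conditions. Adding 0.1% silicone oil gives no evident further benefit, although a small effect remains possible. Plain paraffin is the sensible choice on this evidence.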